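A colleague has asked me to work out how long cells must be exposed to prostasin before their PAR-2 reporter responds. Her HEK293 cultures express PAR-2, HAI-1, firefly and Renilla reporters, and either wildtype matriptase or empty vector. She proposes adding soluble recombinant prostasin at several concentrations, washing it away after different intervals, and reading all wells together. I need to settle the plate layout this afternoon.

The light in these wells arises when prostasin and matriptase together trigger PAR-2, which drives firefly expression. Soluble prostasin can miss that cooperation when matriptase is locked as a zymogen, and such a mutant would call for coexpressed, anchored prostasin. Her only matriptase is wildtype, which responds to the soluble enzyme, so her design is appropriate and gives us the control over timing that we need.

I'll cross concentration with exposure time, include buffer-only wells, and divide each firefly/Renilla value by that of identically treated empty-vector cells. Then I'll plot induction against duration.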